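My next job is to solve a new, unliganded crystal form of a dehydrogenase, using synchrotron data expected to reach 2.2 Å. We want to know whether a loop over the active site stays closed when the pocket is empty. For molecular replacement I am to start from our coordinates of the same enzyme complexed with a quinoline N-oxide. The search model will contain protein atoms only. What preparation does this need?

Most people would strip the old coordinates down to the protein and run the search, and I can see nothing wrong with that here.

The ligand's name does give me a moment's pause. A compound added as a quinoline N-oxide can show up in a synchrotron structure with its oxygen on a ring carbon. Anyone who holds it to the synthesized connectivity then leaves that atom roughly 2.5 Å out of place. If I were depositing that complex or interpreting its ligand contacts, I would find the oxygen in an omit map and record both what was added and what was built.

But my search model contains only protein. Whichever isomer belongs in the old structure, its atoms will be deleted before any structure factors are calculated, so the choice cannot affect my solution. That leaves the ordinary procedure.

1. I will copy the coordinates and remove ligands, waters, ions and alternate conformations.
2. I will trim the active-site loop too, because its position is our question and I do not want to bias the map toward the closed form.
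3. I will estimate the number of copies in the asymmetric unit from the cell volume and the protein's mass.
4. I will run rotation and translation searches in the space groups compatible with the data.
5. I will confirm that the best solution stands clear of the others, packs sensibly and gives interpretable density.
6. I will run rigid-body refinement followed by restrained refinement, following R-free as I rebuild.
7. I will trace the loop wherever the new density supports it, then superpose the two protein models to see whether it has opened.

There is no call to reopen the old ligand assignment for this job. I will prepare the protein-only file and start the search as soon as the data are processed.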